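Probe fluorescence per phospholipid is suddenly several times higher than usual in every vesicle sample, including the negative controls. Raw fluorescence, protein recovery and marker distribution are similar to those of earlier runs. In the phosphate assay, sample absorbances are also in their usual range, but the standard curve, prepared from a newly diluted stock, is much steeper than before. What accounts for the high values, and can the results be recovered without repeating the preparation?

The new phosphate standard is almost certainly more concentrated than you think. A steeper curve converts normal sample absorbances into too little phosphate, which inflates fluorescence per phospholipid by the same factor in every sample, including the negative controls. More sensitive reagents would have raised the sample absorbances too. The results should be recoverable without a new preparation.

A dilution slip or the wrong starting stock is likeliest, so check the bottle and the arithmetic first. The ratio of the new slope to the old one should match the inflation and may identify the mistake. A factor of about three suggests confusion between mass of phosphorus and mass of phosphate. Also check that the amounts and units in the spreadsheet match what was pipetted. Phosphate contamination of the water or tubes would mainly raise the blank or add scatter.

To confirm, run the suspect standards alongside an independent set, made from a certified solution or dried potassium dihydrogen phosphate (136.1 mg per litre gives 1 mM). Include the old standard if any remains, and take everything through the same digestion and colour development. The independent set should give your historical slope while the suspect set stays steep.

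Then use that comparison to assign the true concentrations to the original standards, refit that day's curve and recalculate. If the suspect slope is four times the correct one, the phosphate values go up fourfold and the fluorescence ratios come down fourfold. Reassaying a few leftover samples is a good check, and frozen material is fine for phosphate.

If neither the suspect standard nor any sample remains, use the average historical slope, provided it has been stable, and report the absolute values as estimates. Comparisons with a control from the same run remain valid because the common factor cancels. In future, include an aliquot of a known phospholipid sample in every assay, and test each new standard against the old before switching.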